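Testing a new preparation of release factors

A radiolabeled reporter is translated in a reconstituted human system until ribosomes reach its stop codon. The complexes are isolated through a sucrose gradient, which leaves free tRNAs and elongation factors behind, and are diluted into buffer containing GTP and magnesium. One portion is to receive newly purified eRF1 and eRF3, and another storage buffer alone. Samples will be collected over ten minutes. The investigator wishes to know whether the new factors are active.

The standard approach compares signal with and without the factors, and its weakness appears when translation continues for hours in a complete mixture. There, mismatched aminoacyl-tRNAs can apparently decode the stop, giving extended reporter that remains active, and dependence must be sought as larger, RNase-resistant bands. Findings on this differ among laboratories, so anyone using that format should check it on a gel.

These complexes, however, have been separated from free tRNAs and elongation factors. Nothing is available to carry the ribosome beyond the stop, and the measurement is release itself. The ordinary comparison is therefore sound, and no search for extensions is needed.

1. Divide one batch of complexes into equal portions and bring them to the assay temperature. Take a starting sample to measure total label and label that is already free.

2. Add the new factors to one portion and the same volume of storage buffer to another. If a trusted preparation is available, add it to a third.

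3. Withdraw and quench samples at intervals, spacing the earliest closely because release can be fast.

4. Separate free product from ribosome-bound product, for example by pelleting the ribosomes under conditions that keep them intact, and count the free label.

5. Calculate the fraction released as (free label − starting free label) / (total label − starting free label). Plot it against time for every portion.

6. Repeat with independently assembled reactions, and compare the rates and final levels.

Active factors should release product much faster than buffer alone, which measures spontaneous hydrolysis together with any other background release. If the new preparation stays near that background while the trusted one works, the new preparation is defective. If neither works, examine the complexes and the buffer. A clear difference between the portions with and without factors can be reported directly as factor-dependent release.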